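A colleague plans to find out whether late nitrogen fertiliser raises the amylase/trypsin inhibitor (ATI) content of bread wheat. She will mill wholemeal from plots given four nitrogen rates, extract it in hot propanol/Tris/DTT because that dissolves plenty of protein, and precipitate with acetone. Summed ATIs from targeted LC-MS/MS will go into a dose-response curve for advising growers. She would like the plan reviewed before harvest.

Change the default extractant to 50 mM ammonium bicarbonate, pH 7.8, used twice for 30 minutes at 22°C. Despite its high protein yield, the propanol workflow gives lower ATI totals in some wheat flours. It reads markedly lower for 0.19, 0.53 and WASI, and higher only for WCI, so her curve could underweight those three inhibitors. Laboratories do not all find this, so she should first put one flour through both workflows in triplicate, comparing ATIs per gram of flour. Unless propanol does at least as well, she should build the curve from bicarbonate extracts.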